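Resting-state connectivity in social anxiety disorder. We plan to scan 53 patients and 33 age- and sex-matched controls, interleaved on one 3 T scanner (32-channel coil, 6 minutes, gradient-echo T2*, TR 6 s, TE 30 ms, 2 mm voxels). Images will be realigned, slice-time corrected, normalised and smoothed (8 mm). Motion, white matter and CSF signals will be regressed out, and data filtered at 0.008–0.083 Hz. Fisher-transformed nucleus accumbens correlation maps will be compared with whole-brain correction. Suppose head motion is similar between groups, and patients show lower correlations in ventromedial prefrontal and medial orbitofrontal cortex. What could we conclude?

Ventromedial and orbitofrontal cortex lie above air-filled sinuses and lose signal in gradient-echo images. Because noise weakens correlations, could patients simply have a poorer signal there? That would require a systematic difference between the groups. Dropout depends mainly on sinus anatomy, head position and acquisition settings, and there is no good reason to expect these to follow diagnosis. The groups are matched for age and sex, interleaved on one scanner and similar in motion, while the 2 mm voxels limit dropout in everyone. Shared signal loss would tend to shrink both groups' correlations, and the gap between them. Likewise, having only 60 volumes makes individual estimates noisy without favouring either group.

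If the difference survives whole-brain correction, we could conclude that patients with social anxiety disorder have, on average, weaker resting functional connectivity between the nucleus accumbens and ventromedial prefrontal and medial orbitofrontal cortex. Whether this precedes or follows the illness would remain open, but the result would associate the disorder with reduced coupling in a circuit involved in reward and valuation.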